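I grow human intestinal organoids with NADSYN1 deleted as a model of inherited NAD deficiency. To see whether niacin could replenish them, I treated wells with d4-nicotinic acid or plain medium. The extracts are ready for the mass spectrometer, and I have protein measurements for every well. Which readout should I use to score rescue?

Score rescue by total NAD+ per milligram of protein. Sum M+0 through M+4 after natural-abundance correction, then subtract the control mean from the treated mean and attach a confidence interval. Repeat for M+0 alone.

Deuterium incorporation could miss a rescue, because BST1 can trade the labeled base of nicotinic acid riboside for ordinary nicotinamide, making nicotinamide riboside that bypasses NADSYN1. Matching gains in total and M+0 support this route if labeled nicotinic acid riboside and unlabeled nicotinamide riboside also climb. Support comes mainly from limited mouse work, so check whether deleting BST1 abolishes any gain.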